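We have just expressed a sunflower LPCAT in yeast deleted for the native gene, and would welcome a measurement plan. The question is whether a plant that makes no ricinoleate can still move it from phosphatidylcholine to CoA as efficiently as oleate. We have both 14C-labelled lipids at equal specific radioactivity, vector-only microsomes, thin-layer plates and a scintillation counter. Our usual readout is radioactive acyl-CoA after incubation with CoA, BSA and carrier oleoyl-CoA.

In yeast microsome assays, acyl-CoA counts show only the product that escaped the host's thioesterases. Ricinoleoyl-CoA is broken down some five times faster than oleoyl-CoA and, unlike it, gains almost nothing from BSA. Carrier does not save it, so your usual readout would miss nearly all ricinoleate transfer.

First check both esters' stability with vector-only microsomes at your BSA level. Then incubate the mixed lipids for an hour at 30 °C in three reactions: LPCAT, vector-only, and LPCAT with enough dithionitrobenzoic acid (DTNB) to exceed all free thiols.

Partition with acetic acid and chloroform/methanol. Count each free acid from the lower phase after chromatography. Give the upper phase and precipitated protein three chloroform washes, then saponify, acidify, extract, separate and count their acyl groups.

Sum the two pools for each fatty acid, subtract the vector-only sum, and divide by specific radioactivity. These totals answer your question, provided DTNB, which removes free CoA, leaves only traces of either product. Free acid that persists points to a phospholipase and should not be credited to transfer.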